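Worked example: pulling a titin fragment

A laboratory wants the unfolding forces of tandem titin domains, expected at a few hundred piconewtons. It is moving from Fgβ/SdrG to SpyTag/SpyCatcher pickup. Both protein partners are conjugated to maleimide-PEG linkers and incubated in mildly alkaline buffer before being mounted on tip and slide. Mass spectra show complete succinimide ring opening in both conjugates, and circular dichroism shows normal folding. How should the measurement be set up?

Changing from a strong reversible handle to a covalent one can reduce the attainable force when the anchors are fresh maleimide-thiol adducts. Repeated reversible loading is thought to strengthen such anchors by promoting hydrolysis, an opportunity that a tether pulled only once largely misses.

Here, the mass spectra establish that the rings at both ends are already open. The anchors begin in their stronger form and have nothing to gain from earlier pulls. The ordinary procedure is appropriate, with no conditioning step and no reason to return to the former handle.

Choose a cantilever suited to the expected unfolding forces, and calibrate its deflection sensitivity and spring constant. Use a sparse protein coating and retract at constant speed. Retain curves that show a single tether and the regular sawtooth expected for the titin construct. For each unfolding peak, calculate the loading rate as retraction speed multiplied by the slope of force against piezo displacement just before the peak. Report the distribution of unfolding forces together with those rates.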